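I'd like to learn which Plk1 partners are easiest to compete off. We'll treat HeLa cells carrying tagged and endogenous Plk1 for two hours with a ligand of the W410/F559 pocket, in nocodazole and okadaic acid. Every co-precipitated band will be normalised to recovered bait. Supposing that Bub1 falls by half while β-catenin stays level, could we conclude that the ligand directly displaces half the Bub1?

Uneven precipitation is the usual worry, but normalising to bait covers that. My concern is that you are assigning a drug's whole effect to one action. When it also reaches a connected process, the measurement contains both. In stomach cells, a high dose of the channel blocker TPPO raises the sodium signal by itself, possibly through other channels, and so hides its target's contribution.

Your second process would push towards exaggeration. Bub1 docks after Cdk1 phosphorylates it, whereas β-catenin needs no priming, so weakened phosphorylation alone could produce your pattern. Cdk1-primed partners can lose a third to over half of their recovery without being competed off, even with your two additives, probably because Plk1 inhibition lowers Cdk1 activity. Not every laboratory sees this, so you would need to test it before claiming any displacement.

Repeat the experiment with F559D bait, having confirmed in vitro that it binds phosphopeptide and resists your ligand. If Bub1 still halves, competition at the bait cannot explain that loss. For your measure of direct blockade, use the phosphorylated form of self-primed PBIP1/CENP-U, which should fall on wild-type bait and hold on F559D. Inspect the slow-migrating forms of both partners in the input, and reduce the dose or exposure if phospho-PBIP1 fades.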